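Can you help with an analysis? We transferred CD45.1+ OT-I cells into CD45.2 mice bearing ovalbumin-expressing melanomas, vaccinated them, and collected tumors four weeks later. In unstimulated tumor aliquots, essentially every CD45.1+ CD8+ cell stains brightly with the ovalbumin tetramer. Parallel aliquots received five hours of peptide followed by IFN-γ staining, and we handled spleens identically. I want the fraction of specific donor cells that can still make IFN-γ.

Most people would divide the IFN-γ-positive frequency by the tetramer-positive frequency, and here that is right.

That calculation fails when tetramer overlooks cells that peptide can still trigger, as can happen in tumors shortly after vaccination against a self antigen, probably through low receptor density or affinity. Your congenic marker identifies the donor cells independently of their receptor, and essentially all of them bind tetramer, as suits the high-affinity OT-I receptor. Your denominator is sound.

Gate live donor cells in both aliquots, allowing for reduced CD3 and CD8 after stimulation. Express donor IFN-γ producers and donor tetramer binders as percentages of the same parent population. Subtract the no-peptide background from the first and the staining background from the second, then divide. This should match the IFN-γ-positive percentage read directly within the CD45.1 gate.

Report one value per mouse, with its spleen value alongside. A lower tumor value can be read in the ordinary way, as fewer donor cells being able to produce IFN-γ under your stimulation conditions.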